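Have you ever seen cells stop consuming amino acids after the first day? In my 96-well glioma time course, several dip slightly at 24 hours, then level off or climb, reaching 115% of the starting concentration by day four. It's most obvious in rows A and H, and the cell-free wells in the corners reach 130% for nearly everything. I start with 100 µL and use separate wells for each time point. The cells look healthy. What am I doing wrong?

Your wells are almost certainly evaporating. A rise to 130% in cell-free wells means they have lost about 23 µL, and rows A and H dry fastest. The cells are probably still consuming amino acids, but the shrinking volume hides it.

For the next run, I would make these changes:

- Use only the inner 60 wells, and fill the perimeter with 200 µL of sterile water or PBS.
- Fill the incubator's water pan and keep plates away from the door, ideally with one plate per time point.
- Collect three interior cell-free wells at every time point, which also captures spontaneous glutamine breakdown.
- Start with 150 to 200 µL if depletion is large enough to measure in that volume.

To check the fix, run a medium-only plate for four days and compare inner wells with fresh medium. If they still rise by more than about 5%, use a humidified, vented box or move to 24-well plates.

You may be able to rescue the existing data by dividing each concentration by the fold increase of a stable amino acid, such as valine, in blanks matched for time and position. Corner blanks will overcorrect the interior wells, so treat the results as approximate if those are all you have. Alanine, and often glutamate, may still rise because glioma cells release them.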